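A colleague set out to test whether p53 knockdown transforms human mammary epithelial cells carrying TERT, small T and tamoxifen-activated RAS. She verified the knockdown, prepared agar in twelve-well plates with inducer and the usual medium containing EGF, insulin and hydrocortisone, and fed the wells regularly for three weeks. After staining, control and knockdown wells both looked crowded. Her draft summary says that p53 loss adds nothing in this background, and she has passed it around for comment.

Crowded control wells can arise when a steady supply of EGF, insulin and hydrocortisone lets these cells grow despite intact p53. The rich medium may spare them the stress that would activate it. Her plates therefore cannot yet support her conclusion.

She should repeat the assay with the three supplements withheld for the first three days. That means washing uninduced cells in supplement-free medium and preparing the base, top agar and overlay with inducer but no supplements. From day 3, she should give equal volumes of complete medium with fresh inducer every two to three days, then count at three weeks. Control colonies should become scarce while knockdown colonies remain plentiful.

The duration has support from just one cell system, so her original schedule and uninduced wells belong in the repeat. Adherent cultures can show whether RAS is induced and cells survive without supplements. If background persists, she should check for serum, pituitary extract or faulty p53 signaling, and try longer withdrawal. Any separation should be described as p53-dependent colony formation after transient supplement deprivation.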